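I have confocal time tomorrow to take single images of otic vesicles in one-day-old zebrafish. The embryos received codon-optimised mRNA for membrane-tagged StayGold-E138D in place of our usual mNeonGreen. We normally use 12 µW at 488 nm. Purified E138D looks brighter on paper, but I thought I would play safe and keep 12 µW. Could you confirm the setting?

Keeping 12 µW would give you about half your usual signal, because purified brightness overstates performance in these embryos. Start at 24 µW. At this stage, only mStayGold matches mNeonGreen, while E138D and mBaoJin are dimmer. Their strength is resistance to bleaching, so do not underexpose single images.

The factor is approximate and comes from one instrument. To check it, co-inject each green construct with equally tagged mScarlet3 mRNA and measure background-subtracted green/red ratios at identical settings. Divide E138D's mean ratio by mNeonGreen's, then divide 12 µW by that number, staying below saturation.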